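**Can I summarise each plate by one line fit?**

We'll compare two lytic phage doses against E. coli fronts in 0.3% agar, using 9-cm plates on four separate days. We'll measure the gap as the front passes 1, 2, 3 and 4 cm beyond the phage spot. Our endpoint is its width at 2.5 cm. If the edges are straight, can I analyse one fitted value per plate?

**Best answer**

A straight line through early measurements becomes risky when it is carried into a period where feedback has changed the trend. On swim plates, attractant left by killed cells eventually steers the flanks back together, so extended sector edges exaggerate later clearing.

That error requires going beyond the data, and your endpoint has measurements on both sides of it. Whatever steering has occurred by then is already included, making this ordinary interpolation.

Keep your dishes. Fit width against distance for each plate, read off the value at 2.5 cm, and compare doses with plates as replicates and day as a blocking factor.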